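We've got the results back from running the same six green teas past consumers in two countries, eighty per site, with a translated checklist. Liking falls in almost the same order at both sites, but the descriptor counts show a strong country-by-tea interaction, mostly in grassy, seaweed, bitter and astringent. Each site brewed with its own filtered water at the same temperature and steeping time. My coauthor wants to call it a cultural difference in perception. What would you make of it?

I wouldn't call it a difference in perception yet. Country is confounded with language and water, and either could affect exactly those four terms. Similar liking order doesn't settle it, since teas can change in flavor without changing rank.

I'd consider the explanations in this order:

1. The words are used differently. Bitter and astringent are often confused, and the same note can be grassy or seaweed depending on what people eat. Reanalyze with each pair merged, scoring whether either term was ticked. If the interaction largely disappears, labeling is the likely explanation. Also calculate Euclidean distances between teas from each site's term proportions and correlate the two sets of 15, since distances don't depend on which words carry a difference. A high correlation suggests both sites find the same teas alike or different, though not that the sensations are identical. With six teas this is only a rough check, so plot the distances to see whether one tea or one split drives it. Get an independent back-translation, and ask a few consumers per site what each word means.
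2. The brewed teas differed. Hardness and alkalinity affect extraction, catechin stability and flavor, and filtering doesn't make two waters equivalent. Get the filter types and measure pH, alkalinity and hardness with inexpensive kits. Confirm leaf dose, storage and time to serving as well.
3. The groups used the checklist differently. Compare ticks per person, then fit a logistic mixed model for each term, with tea, country and their interaction, plus a random consumer effect. This helps separate a general readiness to tick from tea-specific differences, but won't correct for word choice.

The most useful follow-up is to have about 40 to 60 people at one site taste the three teas contributing most to the interaction, brewed blind in both waters. Ship the other site's water or match its mineral content. If that reproduces the pattern, water is a contributor. If it doesn't, repeat at both sites with one low-mineral bottled water and physical references, such as caffeine for bitter, alum for astringent and nori for seaweed. A difference surviving that would give your coauthor a much stronger case, especially if it tracks tea-drinking habits.

If more testing isn't possible, the study is still publishable. I'd write that liking order was similar while descriptor use differed between sites, and name language, experience and water as explanations the design cannot separate.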